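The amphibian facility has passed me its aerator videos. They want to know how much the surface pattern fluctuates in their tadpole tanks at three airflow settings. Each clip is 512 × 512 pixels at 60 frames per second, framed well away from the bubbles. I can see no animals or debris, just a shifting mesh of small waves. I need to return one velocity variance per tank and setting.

Ordinarily I would use Kanade-Lucas-Tomasi tracking, shrink the window because the surface deforms, and filter strictly. That would serve me badly here. Small patches of ripple are easily confused, and even the stock 31 × 31 window with three pyramid levels can produce long spurious steps. Variance squares those errors. Meanwhile, a 0.25-pixel forward-backward filter can remove most water tracks.

I'll go the other way, with a 129 × 129 window to take in many waves, one pyramid level to restrict the search, and an error allowance of 8 pixels. From minimum-eigenvalue features on numerous starting frames, I'll track 32 frames into the past and future. Frame-to-frame displacements give velocities, whose variance I'll take about the whole clip's mean.

Nobody has given me a figure for how much this helps, so I'll test a few seconds at 31, 65 and 129 pixels, viewing the paths, spotting spikes and counting survivors. I'll tell the facility that these are image velocities, and that spatial averaging and lost tracks probably make the variances somewhat low.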